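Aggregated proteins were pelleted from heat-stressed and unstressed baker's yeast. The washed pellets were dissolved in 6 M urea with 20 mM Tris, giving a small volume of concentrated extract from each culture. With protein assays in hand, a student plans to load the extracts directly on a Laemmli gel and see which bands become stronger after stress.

A denaturant's effect on a gel follows from its chemistry. Guanidinium is a cation that precipitates dodecyl sulfate and disrupts stacking, which is why extracts containing it need matched salt, flushed wells, and a buffer change. These pellets were dissolved in urea. Being uncharged, urea forms no insoluble salt with the detergent and adds essentially no conductivity, so direct loading is right. Add sample buffer, keep the temperature at or below 37 °C to limit carbamylation, load equivalent amounts, and run without interruption before staining.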